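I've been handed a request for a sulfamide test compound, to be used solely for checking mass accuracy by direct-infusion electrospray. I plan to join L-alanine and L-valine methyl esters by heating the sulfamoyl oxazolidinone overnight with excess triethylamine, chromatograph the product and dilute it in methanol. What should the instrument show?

Hours of hot base could change more than the bond I want, leaving several related products. With amino esters, the published method can give diastereomers, probably by removing and replacing α-hydrogens. Both of my esters have those, so doubled NMR signals wouldn't surprise me. If configuration mattered, I'd make the sulfamoyl chloride without base and couple it briefly in the cold.

But this sample only has to supply a mass. Inversion leaves the formula unchanged, and infusion involves no column to split the isomers. Even complete scrambling would put the ions in the same place.

I'll use the oxazolidinone as planned. For a neutral mass of 296.10, I expect the protonated molecule at m/z 297.11 or the sodium adduct at 319.09.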